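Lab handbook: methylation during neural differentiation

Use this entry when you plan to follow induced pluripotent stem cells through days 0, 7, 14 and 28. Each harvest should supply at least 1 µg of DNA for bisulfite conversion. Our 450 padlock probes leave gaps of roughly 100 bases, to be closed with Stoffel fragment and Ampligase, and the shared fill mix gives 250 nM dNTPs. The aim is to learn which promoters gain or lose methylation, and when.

A library passed on concentration alone may be mostly empty circles, leaving promoters unmeasured. In this reaction, the share of reads with inserts can fall as dNTPs rise from 5–50 nM to 500 nM.

1. Use 100 ng of converted DNA per capture, because 10 ng loses more than half of the best insert fraction.
2. Make a fresh mix giving 50 nM dNTPs, and fill for 16 hours at 50 °C. Two-hour fills and captures at 57–60 °C are similarly costly.
3. Run day 0 DNA in duplicate at that level and at 5, 250 and 500 nM. Not every lab sees the same response, so we need our own answer.
4. Sequence, and log reads with under five bases between the arms as empty, since they report no methylation.
5. Compare insert fraction, unique on-target molecules and promoter coverage at equal depth. Coverage matters because 5 nM can reach fewer targets than 50 nM.
6. Try size selection if insert fraction is the only gain, and redesign probes if nothing works well. Otherwise, use the winning level for every time point, keeping the shared mix in a tie.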